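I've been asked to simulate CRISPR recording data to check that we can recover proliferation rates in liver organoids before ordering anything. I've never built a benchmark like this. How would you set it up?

I'd simulate organoids with known rates, run the data through the exact pipeline you plan to use, and see which designs recover the truth. Decide what counts as success first, such as growth within 20% and reliable detection of a 1.5-fold difference.

1. Grow trees from single cells with a birth-death model over your planned culture period. Start with division times of 24, 48 and 72 hours and death at 0 to 30% of the division rate, then check the sizes against your organoids.

2. Sample 100, 300 and 1,000 cells where size permits, recording the fraction taken. Inference needs this to separate division from death.

3. Add irreversible edits at 10, 20 and 40 targets, with rates that leave 30, 60 or 90% edited at harvest. Use published outcome frequencies for your recorder, since common edits arise repeatedly and mimic shared ancestry.

4. Add 10 to 30% dropout, heritable silencing and, for Cas9 arrays, deletions spanning neighbouring targets.

5. Fit the true trees first, then clean edits, then noisy edits. The stage where recovery fails tells you whether to blame the sampling or growth model, the recorder or tree method, or the readout.

6. Run 20 replicates per setting, varying one factor at a time, then 100 for the finalists. Report bias, interval width and how often the 95% intervals contain the truth.

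7. Break the assumptions with slowing growth, more regular cell cycles, multiple founders and a sampling fraction that's wrong by twofold. Simulating only from the fitted model flatters the design.

Cassiopeia simulates trees and Cas9 edits in Python. For joint inference of topology and dates in BEAST 2, use TiDeTree for independent irreversible edits or SciPhy for sequential prime-editing tapes. If those are too slow, screen designs with LAML, then fit rates to its dated trees. For tapes, another shortcut is a UPGMA clustering tree built from order-aware distances and rescaled to the culture period. Freezing that topology and re-dating it with an editing model can inflate growth, so test any shortcut against a few joint runs before rejecting a design.

Time one 100-cell run before launching the grid. If only net growth proves recoverable, plan on EdU labelling or live imaging to measure division separately.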